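A microbiologist would reasonably expect a culture to digest carbon-13-labelled hexadecane as promptly as the ordinary compound. Methane-producing communities can instead run weeks behind, for reasons still unknown, so harvesting by the calendar yields too little labelled DNA. Following methane production reveals when each bottle is ready.

The general point is that a deadline learned from quick cases cannot tell a slow case from an incapable one.

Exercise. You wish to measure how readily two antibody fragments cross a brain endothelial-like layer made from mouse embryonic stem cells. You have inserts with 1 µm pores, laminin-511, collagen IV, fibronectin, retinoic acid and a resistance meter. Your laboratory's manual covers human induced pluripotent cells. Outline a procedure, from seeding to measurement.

Solution. The available instructions describe different cells, whose pace yours need not share. Many human models peak at two days, which corresponds to the unlabelled culture's harvest date. Mouse layers tested then are still leaky, so both fragments would appear too permeable and their difference would be obscured. Resistance can serve as methane does, reporting progress without ending the experiment.

Allow these cells about a week. Coat with 80 µg/mL collagen IV plus 20 µg/mL fibronectin, as laminin-511 gives under half the resistance. Seed 1 × 10⁶ cells/cm² and feed daily with 10 µM retinoic acid. Readings should rise from roughly 140 Ω·cm² on day 3 to 350–400 by day 7. Measure transport on the plateau, during days 5–10, accepting inserts at 300 Ω·cm² or above.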